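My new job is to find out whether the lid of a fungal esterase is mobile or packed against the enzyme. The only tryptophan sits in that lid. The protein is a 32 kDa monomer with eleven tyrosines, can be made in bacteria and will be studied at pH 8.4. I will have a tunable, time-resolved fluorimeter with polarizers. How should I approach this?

I want the behaviour of one small part, but will collect light from everything around it. A detector pools overlapping sources, so the bystanders' properties get mistaken for the reporter's. I remember that faintly labelled adrenal cells seem to have feeble calcium responses, probably because much of their resting glow isn't from the indicator.

My possible bystanders are those tyrosines. Some proteins lower tyrosine's pKa to 7-8, and tyrosinate emits at 340-345 nm. If that happens here, a tucked-in lid could look partly exposed, and any motion I measured would be a mixture.

So I can't count on 295 nm to isolate tryptophan. I'll start with a tryptophan-free variant under identical conditions. If it shines, I'll grow a tryptophan auxotroph, wash it, starve it for about 30 minutes and add 7-azatryptophan before inducing the original enzyme. Provided activity is retained and unlabelled enzyme gives no band, I'll measure anisotropy decay with 310 nm excitation, collecting near 380 nm.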